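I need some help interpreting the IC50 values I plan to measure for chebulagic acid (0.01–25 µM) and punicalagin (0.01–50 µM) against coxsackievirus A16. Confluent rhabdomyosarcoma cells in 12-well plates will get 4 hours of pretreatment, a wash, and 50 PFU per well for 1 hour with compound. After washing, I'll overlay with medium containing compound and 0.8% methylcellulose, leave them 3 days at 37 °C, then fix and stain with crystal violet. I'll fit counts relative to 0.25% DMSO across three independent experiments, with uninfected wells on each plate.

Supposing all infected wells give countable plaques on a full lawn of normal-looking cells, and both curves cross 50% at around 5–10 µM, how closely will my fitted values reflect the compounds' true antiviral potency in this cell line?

Three days of tannin exposure could in principle reduce plaques by harming the cells. For that to explain your curves, though, the cells would have to be substantially impaired at 5–10 µM, and you would expect thinning, rounding or detachment, especially at the higher doses. A full, normal-looking lawn across the range makes that unlikely. About 50 plaques per control well and three independent experiments should also define the midpoints reasonably well.

Your fitted IC50 values should therefore reflect real antiviral potency in these cells, to within roughly twofold. Report them with confidence intervals as plaque-reduction values for compound present before, during and after infection.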